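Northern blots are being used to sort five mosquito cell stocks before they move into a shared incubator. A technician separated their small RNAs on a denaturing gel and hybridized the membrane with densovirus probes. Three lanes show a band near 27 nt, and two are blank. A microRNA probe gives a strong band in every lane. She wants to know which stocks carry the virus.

Test each stock's DNA by PCR, especially the two blanks, using two viral amplicons, a host gene, and positive and water controls.

The reason follows from how a band forms. It requires both viral sequence and host processing into small RNAs, so a blank can mean that either is missing. The microRNA band verifies loading and transfer, and longer exposure cannot reveal unmade molecules. PCR needs no host processing, so it can expose an infection the blot misses. Such misses have no established frequency, and both blank stocks remain undetermined until tested.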